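A glycobiologist would naturally assume that deleting COSMC, the chaperone needed to make the sugar structure Core 1, eliminates that sugar. Yet faint staining can survive in fully edited cells, probably because a related chaperone does the job inefficiently.

Someone studying a fragment of the protein Alix might similarly assume that a mutant which still captures its partner binds normally. But there are two contacts, and one holds when the other breaks. In each case, the surviving signal gets the wrong explanation.

Exercise.

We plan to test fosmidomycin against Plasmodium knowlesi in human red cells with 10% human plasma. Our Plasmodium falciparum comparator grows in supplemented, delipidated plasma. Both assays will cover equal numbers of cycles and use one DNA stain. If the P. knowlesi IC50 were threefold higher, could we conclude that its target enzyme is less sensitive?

Solution. Continued growth is being credited to the inhibited pathway, although a bypass would give the same signal. The candidate for spare chaperone or second contact is uptake of prenols, which could make a susceptible enzyme appear insensitive.

In P. falciparum, 10% plasma provides enough usable lipid, probably geranylgeraniol, that delipidation alone lowers the IC50 about threefold. For P. knowlesi this is a suspicion. Test both species in whole and delipidated portions of the same plasma, adding a 5 µM geranylgeraniol arm, which should raise the IC50 if salvage operates. Even a remaining gap needs direct enzyme assays, because neither delipidated plasma nor lipid-rich albumin excludes salvage.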